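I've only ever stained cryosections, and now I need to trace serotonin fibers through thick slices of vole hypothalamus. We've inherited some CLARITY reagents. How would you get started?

I'd start with 500 µm slices, brief passive clearing and an antibody that already works on your vole cryosections. Anti-serotonin is a good choice, while anti-SERT can miss some hypothalamic fibers. Buy fresh PFA and VA-044 initiator if yours are old.

- Perfuse with 4% PFA, postfix overnight and slice on a vibratome.
- Soak overnight at 4°C in 4% acrylamide with 0.25% VA-044 in PBS, then degas and polymerize for three hours at 37°C. Acrylamide is neurotoxic, so use gloves and a hood.
- Clear in 4% SDS, pH 8.5, at 37°C, starting with one to two days. Cloudiness is fine, and longer clearing can make labeling shallower, probably by damaging epitopes. That may not hold for your tissue and antibody, so compare neighboring slices at one, two and four days.
- Wash for a day in several changes of warm PBS with 0.1% Triton, then block.
- Rock for three days in primary, starting at two to five times your usual concentration, and three in far-red secondary, washing for a day after each.
- Equilibrate overnight in RIMS, mount with a spacer and take confocal stacks at 1 to 2 µm steps, checking your objective's working distance first.

Keep the shortest clearing time that shows continuous fibers through the center, and include a raphe slice as a positive control. If cores stay dim, drop to 200 to 300 µm. For tracing across the whole hypothalamus, iDISCO+ with light sheet imaging is better.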